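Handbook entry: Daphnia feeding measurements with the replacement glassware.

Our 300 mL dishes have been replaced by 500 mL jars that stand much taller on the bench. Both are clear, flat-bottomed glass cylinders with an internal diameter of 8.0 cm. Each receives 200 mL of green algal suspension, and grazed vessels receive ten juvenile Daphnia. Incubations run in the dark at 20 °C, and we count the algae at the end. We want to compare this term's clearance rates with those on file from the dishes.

A result hastily adjusted for the taller jars would contain an error that the raw result never had. Container shape matters when it changes the ratio of water depth to internal diameter. At equal volume, cladocerans in a deeper, narrower column swim more slowly and clear less water, even with oxygen and control algae unchanged. Here, both containers are 8.0 cm across and hold 200 mL. The extra height is dry glass, so run the assay as usual.

1. Measure 200 mL into each jar. This gives a depth of about 4.0 cm and a ratio of 0.5, exactly as in the dishes.
2. Prepare about six grazed jars and six without animals from one suspension. The controls account for algal growth and losses unrelated to feeding.
3. Add ten juveniles of the customary size to each grazed jar, and keep the usual starting food level, because size, crowding and food all influence clearance.
4. Incubate in the dark at 20 °C for the standard time, mixing every jar gently on the same schedule. This keeps algae available and conditions comparable with earlier runs.
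5. Check oxygen, resuspend the algae and count them. Settled cells would otherwise be mistaken for eaten ones.
6. Calculate clearance as V × ln(Cc/Cg)/(Nt). V is 200 mL, Cc and Cg are the final control and grazed densities, N is ten, and t is the time in hours. The logarithm allows for food declining as the animals feed.
7. Compare the answers, in millilitres per animal per hour, directly with the filed rates. The animals occupy water of the same dimensions, so the new jars need no shape correction or separate calibration.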